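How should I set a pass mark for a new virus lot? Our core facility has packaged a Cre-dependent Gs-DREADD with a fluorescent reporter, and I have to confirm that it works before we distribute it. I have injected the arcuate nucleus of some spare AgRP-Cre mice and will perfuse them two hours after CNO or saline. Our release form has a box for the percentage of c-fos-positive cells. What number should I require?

**Best answer:** Most people would count c-fos first, but that could fail a good lot. In AgRP neurons, Gs can phosphorylate CREB and drive days of feeding without detectable c-fos induction. Gq gives the reverse staining pattern.

Base release on phosphorylated CREB (pCREB). Use fed mice, since fasting raises it. For each mouse, calculate the percentage of reporter-positive cells containing pCREB, and require an increase over both saline controls and reporter-only mice given CNO. The evidence covers few conditions, so pilot both stains with your construct, but never reject a lot for flat c-fos alone.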